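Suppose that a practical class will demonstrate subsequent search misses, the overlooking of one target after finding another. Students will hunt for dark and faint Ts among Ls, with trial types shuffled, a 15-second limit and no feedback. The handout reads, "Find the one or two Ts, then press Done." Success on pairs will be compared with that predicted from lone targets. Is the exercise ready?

Fatigue is the obvious concern, but shuffling spreads it over all trial types. Look instead at the benchmark, which is itself a measurement. When a benchmark shifts alone, an effect appears from nowhere. A steady urine signal, divided by the urine's overall concentration, seems to rise merely because someone drank water.

Our benchmark is lone-target accuracy, and the handout shifts it. Students assured of a T persist until their first find, but feel free to abandon the second. They would mistake this extra success on singles for extra failure on pairs.

Because the guarantee inflates the estimate, rewrite the handout: "You may find zero, one or two Ts." Add some empty displays and let Done work without a click. Have students tabulate both lone-target hit rates and the rate of finding both before subtracting the latter from the product of the former.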